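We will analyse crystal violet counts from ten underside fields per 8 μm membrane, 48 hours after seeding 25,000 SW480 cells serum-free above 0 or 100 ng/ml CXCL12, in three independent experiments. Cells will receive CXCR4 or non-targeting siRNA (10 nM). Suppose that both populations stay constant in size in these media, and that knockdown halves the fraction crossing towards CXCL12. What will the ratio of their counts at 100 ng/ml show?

The ratio of knockdown to control counts at 100 ng/ml will be about 0.5, showing that CXCR4 knockdown halves migration towards CXCL12.

The underside count depends on the number of cells available and the fraction that crosses. Over 48 hours, slower division after knockdown could in principle lower the count and mimic a migration defect. That would require the populations to diverge in size, but here both start at 25,000 cells and stay constant. Cell number therefore cancels from the ratio, leaving only the difference in the fraction crossing.

We will average the ten fields for each membrane, calculate the knockdown to control ratio within each experiment, and report the geometric mean and spread of the three ratios. The experiments are the independent replicates for statistical testing. The 0 ng/ml wells will give the baseline for each siRNA, and subtracting it will show how much of the CXCL12-induced movement is lost. If baseline crossing is appreciable and unchanged by knockdown, that induced component will have fallen by more than half.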